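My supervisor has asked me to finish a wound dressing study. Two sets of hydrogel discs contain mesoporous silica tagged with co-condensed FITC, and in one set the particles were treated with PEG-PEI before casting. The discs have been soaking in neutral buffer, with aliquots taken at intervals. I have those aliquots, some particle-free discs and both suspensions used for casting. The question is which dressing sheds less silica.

I should digest the aliquots in alkali and measure each against standards made from its own casting suspension. I will prepare those standards in buffer that has bathed particle-free discs, take every tube, including blanks, to 1 M NaOH, and rock overnight. With the silica dissolved, I can read the liberated fluorescein at 490 nm excitation and 520 nm emission and use concentration = (signal − blank)/slope.

The extra night is worthwhile because intact particles bearing PEG-PEI may give only about a fifth to a twentieth as much light near neutral pH. Reasoning from their positive charge would have led me to expect more. If I simply compared the aliquots, the coated dressing could shed several times as much silica and still look better.

I cannot borrow a correction factor, since the effect has been characterised in very few materials. To see its size here, I will read the two suspensions at identical silica concentration and gain, subtract the blank from each, and divide coated by bare.

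I will describe low readings as released label until I can confirm that they represent particles, because dye that leaked through the gel would register as well.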